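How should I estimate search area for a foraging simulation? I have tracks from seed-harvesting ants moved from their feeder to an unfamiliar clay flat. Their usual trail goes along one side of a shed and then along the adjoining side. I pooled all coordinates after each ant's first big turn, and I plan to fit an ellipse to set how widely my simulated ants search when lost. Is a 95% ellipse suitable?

Your starting point may matter more than your percentage. Ants from a cornered trail can turn onto its next leg even on unmarked, unfamiliar ground, so your ellipse could be stretched by ordinary homeward travel.

Rayleigh-test the headings of the second segments across ants. If they cluster around the homeward bearing of the wall nearer the nest, exclude those segments and test the following ones. Fit from where directions become scattered. Don't filter by distance, as the switch may come around halfway to the corner. Evidence beyond one species is lacking, so check this in your tracks.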